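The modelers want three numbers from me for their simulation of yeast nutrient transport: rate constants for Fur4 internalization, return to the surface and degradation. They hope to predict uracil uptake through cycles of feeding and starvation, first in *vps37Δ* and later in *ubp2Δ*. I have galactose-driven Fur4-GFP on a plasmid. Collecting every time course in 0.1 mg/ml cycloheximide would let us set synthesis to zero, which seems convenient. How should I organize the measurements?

The return constant is where this would go wrong. With surface permease S and internal permease I, I would fit dS/dt = −k_in × S + k_return × I, assuming as usual that the drug removes only synthesis. But that dose prevents detectable Fur4-GFP return in starved and refed *vps37Δ* cells. My fit would put k_return near zero, and every simulated refeeding would inherit the error. Since the effect isn't understood, I have no correction to apply.

I'll collect the recovery data by promoter shutoff:

1. I'll induce in galactose for 90 minutes and repress with glucose for 20.
2. I'll remove carbon for 60 minutes.
3. I'll restore glucose without drug and record surface signal, internal signal and uracil uptake for an hour, blotting for intact fusion protein to constrain degradation.
4. I'll run wild type alongside to check for leftover synthesis, since it shows no return.

The *ubp2Δ* parameters need care too. That mutant loses uptake at the wild-type rate in cycloheximide, yet retains surface Fur4-GFP longer in 40 µg/ml uracil without it. Matching curves in the drug cannot justify copying the wild-type constants.

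To choose which constant to change, I'll compare mutant and wild-type clearance in 0.1 mg/ml cycloheximide after shutoff, confirming that a known internalization mutant remains slow. A persisting delay suggests slower internalization, and a vanishing one suggests more recycling. That assignment is tentative, because the drug may not block recycling in unstarved cells and a uracil-specific internalization defect would vanish too. I'll therefore also test uracil plus cycloheximide, where a delay points to internalization. Return in the drug-free refeeding assay would support recycling, though its absence settles nothing, as Fur4 may reach the vacuole during starvation.

I'll give the modelers return constants fitted only to drug-free data, each restricted to the strain and conditions measured.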